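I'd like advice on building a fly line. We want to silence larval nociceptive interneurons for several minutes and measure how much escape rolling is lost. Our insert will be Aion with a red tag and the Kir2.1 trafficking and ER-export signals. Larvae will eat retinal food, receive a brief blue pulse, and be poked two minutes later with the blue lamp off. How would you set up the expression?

Larvae do avoid blue light, but yours won't be under it when you test them.

What catches my eye is that your protein has been engineered to reach the membrane more efficiently. After such an improvement, a customary dose can become excessive, and a switchable tool may affect its host cell before you switch it. Nobody has pinned down why, though leak in the dark and sheer protein load are both candidates.

The customary dose for fly opsins is 20xUAS, and with your version of Aion in these interneurons it impairs behavior before silencing. You might still see rolling fall after the pulse, accept the line, and report too small a role for the cells, because part of the response was already gone.

Use a 5xUAS backbone such as pUAST-attB, which gives sufficient inhibition. The attP2 site works. The evidence covers only Aion in one neuron type, and for the potassium channelrhodopsin KCR1 I'd tell you to begin with the validated 20xUAS lines.

Before any silencing, check that retinal-fed, unlit larvae with driver and opsin roll like driver-only and effector-only animals. Should they fall short, shield them from stray light, shut the channels at 595 nm and try again. Lower expression if that fails. Then measure rolling before opening, after about 5 seconds of 460 nm light at 8 mW/cm², and after closing. Keep the lowest tested level that gives a normal start, adequate inhibition and recovery.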